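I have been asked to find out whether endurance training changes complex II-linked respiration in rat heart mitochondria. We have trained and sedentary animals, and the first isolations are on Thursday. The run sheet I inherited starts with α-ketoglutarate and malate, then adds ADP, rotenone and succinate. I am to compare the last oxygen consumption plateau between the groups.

First I will replace α-ketoglutarate with 10 mM glutamate, keeping malate at 2 mM. The starting substrates still matter after rotenone, probably because aspartate aminotransferase keeps working: α-ketoglutarate favours formation of oxaloacetate, which inhibits complex II, while glutamate removes it. In brain mitochondria, α-ketoglutarate can cost two fifths or more of the succinate rate and hide a modest group difference. That evidence is thin and heart may differ, so I will also run the old background separately on each preparation. My training comparison will rest on the glutamate runs.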